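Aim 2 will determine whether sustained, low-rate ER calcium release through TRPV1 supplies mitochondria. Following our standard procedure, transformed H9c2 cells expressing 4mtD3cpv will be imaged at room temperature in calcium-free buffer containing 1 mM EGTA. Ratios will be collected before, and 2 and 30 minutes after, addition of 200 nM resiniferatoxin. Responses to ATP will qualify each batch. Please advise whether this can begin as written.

Review: Readers may object that surface TRPV1 could admit calcium, but your bath leaves essentially none to admit.

My concern is that a strong stimulus is being used to certify an assay for a faint one. Slow delivery gives clearance time to act, and the remaining signal may lie beneath a detection limit that the strong stimulus never tests.

ATP releases calcium in a surge, whereas SERCA probably recaptures much of what TRPV1 lets out. Every batch could qualify, and you would still wrongly report that the leak bypasses mitochondria.

Please revise before starting. In these cells, 4mtD3cpv reports ATP but not the leak, so replace it with mito-R-GECO1, which detects the rise, probably owing to greater responsiveness near resting calcium. That is worth losing the ratio, provided that you check matrix pH in parallel. Two further changes reflect particulars of this system. Since 200 nM may be too little, titrate against an ER sensor up to 10 µM. Also, matrix calcium is depressed by 30 minutes, so that time point would suggest the opposite answer. Replace the snapshots with imaging every 5 seconds, from baseline through several minutes of agonist, and compare with time-matched vehicle.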